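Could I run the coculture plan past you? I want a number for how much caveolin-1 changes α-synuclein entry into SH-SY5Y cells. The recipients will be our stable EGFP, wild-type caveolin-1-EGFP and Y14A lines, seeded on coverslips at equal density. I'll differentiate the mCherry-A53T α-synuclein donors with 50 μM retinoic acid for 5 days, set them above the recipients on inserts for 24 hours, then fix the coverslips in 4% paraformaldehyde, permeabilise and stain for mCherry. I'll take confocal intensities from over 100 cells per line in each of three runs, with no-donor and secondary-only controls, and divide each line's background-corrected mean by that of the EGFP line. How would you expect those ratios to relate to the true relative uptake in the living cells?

I start with the label, because the antibody follows mCherry, which can outlast the α-synuclein attached to it. That partly helps here. A 24-hour endpoint reflects entry minus loss, so slower breakdown could pass for greater uptake, but mCherry is fairly resistant to lysosomal proteases and should act as a cumulative record. As a rough calculation with steady entry, half-lives of 24 and 48 hours would retain about 72% and 85% of what entered. Even that twofold difference in breakdown shifts the ratio by less than 20%. It could blur a small effect, but would hardly create a doubling.

The same durability makes me wonder about free mCherry released by the donors. If it entered all three lines equally, it would pull the ratios towards one, as would equal amounts of fusion protein stuck to their surfaces. Either would need to be a substantial share of the signal to hide a real effect. I expect some compression at most, and would measure inside the cell outline and blot the donor medium to confirm that the fusion is mostly intact.

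Then I consider the routine handling. Paraformaldehyde can retain small, soluble α-synuclein imperfectly, but the fusion is larger and offers many more lysines for crosslinking. Permeabilisation losses should be modest and similar across lines, so they largely cancel. Retinoic acid carryover and adsorption to the inserts are likewise shared, while each line's no-donor wells correct for EGFP bleed-through and antibody background.

I would expect the ratios to track true relative uptake in both direction and approximate size, perhaps sitting slightly closer to one. I would run the plan and report the number as relative 24-hour uptake of mCherry-A53T α-synuclein. A short pulse and chase would only be needed to claim an initial entry rate or to interpret a difference of a few tens of percent.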